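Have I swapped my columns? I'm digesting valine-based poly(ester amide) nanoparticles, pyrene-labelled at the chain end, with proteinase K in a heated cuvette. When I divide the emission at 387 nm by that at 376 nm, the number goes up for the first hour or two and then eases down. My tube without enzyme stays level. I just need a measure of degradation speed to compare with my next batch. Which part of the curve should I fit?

Your columns are probably fine. Don't fit the downward stretch as pyrene escaping into water, because the label's surroundings look watery from the outset, giving about 0.61. The upswing, typically to 0.67–0.69, is your degradation signal. Plot the change from the undigested reading and report the time from enzyme addition to the top, using identical conditions for the next batch. Sooner means faster. The subsequent dip may reflect fragments clumping and does not mean recovery. Particles still remain at the top, so avoid labelling it "100% degraded".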